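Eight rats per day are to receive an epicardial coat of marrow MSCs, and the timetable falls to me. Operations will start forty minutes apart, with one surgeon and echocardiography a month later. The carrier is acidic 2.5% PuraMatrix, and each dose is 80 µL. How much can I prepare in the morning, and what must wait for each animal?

Scheduling a material that sets means finding which additions start its clock. Anything that triggers assembly during advance preparation probably uses up the process that would have made it cohere on the tissue.

Over a five-hour list, it would be tempting to neutralize one batch so that the cells could wait comfortably. But NaOH aggregates this peptide and raises MSC death within ten minutes. Sonicating the aggregates fixes viability and satisfies a tilt test, yet the coat is nearly gone an hour after application. All eight rats would be underdosed, and the therapy would look weak.

I'll leave it acidic and mix per animal. Sucrose doesn't trigger gelation, so in the morning I can sonicate the stock and prepare eight tubes, each with 26 µL brought to 40 µL at about 10% sucrose. Salt does trigger it, so the million cells in 40 µL HBSS go in only when each heart is exposed, giving 0.8%. Viability at the resulting pH 4–5 holds for an hour, but I'll apply within twenty minutes, while I can count on pipetting it.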